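Small stained balloons, probably expelled cytoplasm, sit beside the pollen grains of certain grapevines. Software that counts stained spots as living grains includes them, so viability reads high on slide after slide. Whenever a counting rule is loose enough to admit a second kind of object, a genotype rich in that object looks better than it is.

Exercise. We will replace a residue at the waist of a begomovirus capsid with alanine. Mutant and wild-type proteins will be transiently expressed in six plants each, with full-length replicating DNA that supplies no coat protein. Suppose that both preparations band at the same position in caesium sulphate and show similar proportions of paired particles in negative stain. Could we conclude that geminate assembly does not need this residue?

Solution. "Paired particle", like "stained spot", is a description that an impostor can satisfy. The true grain corresponds to the fused geminate capsid, and the balloon to a double, two distinct isometric shells probably tethered by DNA. Given full-length DNA, a mutant with no working geminate interface can produce doubles in abundance. Matching bands add little, since density mainly reflects the ratio of protein to DNA. We might thus call an essential residue dispensable.

So far, we could claim only encapsidation and "paired particles". Pollen blobs can be excluded by size, but these pairs need their junctions examined. Rescore the images blind, calling a particle geminate only if a straight line spans its full width, and a double if two rounded outlines meet. True geminates at wild-type frequency would show that the substitution is tolerated. Only doubles and singles, beside a control containing geminates, would show a disrupted interface.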